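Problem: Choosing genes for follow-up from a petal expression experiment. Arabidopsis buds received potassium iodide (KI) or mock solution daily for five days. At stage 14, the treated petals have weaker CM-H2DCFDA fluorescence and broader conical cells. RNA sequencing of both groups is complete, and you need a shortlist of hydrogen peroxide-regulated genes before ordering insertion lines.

Most people would rank genes by fold change and call them H2O2 targets. However, repeated KI also raises the superoxide signal in mature petals, so these genes could be responding to either change. Before ordering, repeat the treatment and stain sibling petals separately with CM-H2DCFDA for H2O2 and dihydroethidium (DHE) for superoxide. For each dye, divide background-subtracted KI intensity by mock intensity. Expect CM-H2DCFDA below one and DHE above one, but verify this, since laboratories report mixed results. If both shift, label the shortlist "KI-responsive" and leave the responsible species open.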